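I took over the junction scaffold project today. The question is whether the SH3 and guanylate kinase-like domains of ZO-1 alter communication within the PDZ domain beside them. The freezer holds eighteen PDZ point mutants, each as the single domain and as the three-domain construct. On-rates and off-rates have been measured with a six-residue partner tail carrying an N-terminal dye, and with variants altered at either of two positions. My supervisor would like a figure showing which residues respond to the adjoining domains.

First I must order a longer peptide, about fifteen residues of the native tail, along with matching variants, and measure both constructs again. A coupling is a property of protein, ligand and dye together. Strong distal couplings seen with a minimal peptide can disappear on extension, and the two maps can converge. A figure drawn now might credit the adjoining domains with too much.

It is tempting to check only that the long peptide binds equally well, but couplings can change while affinity stays put. Nor can I rely on seeing the same residue light up with both substitutions, because they share the truncation and the dye.

My plan is as follows.

1. I'll use the same mutations at both lengths. If protein runs low, I'll cover every residue I mean to discuss and several with couplings near zero.

2. I'll compare the traces, since one peptide may show two phases and the other just one. Each Kd = koff/kon must use rates from one conformation, and I'll record which.

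3. I'll compute RT ln[(Kp × Kl)/(Kw × Kpl)], where p is the protein mutant, l the ligand mutant, w the wild-type pair and pl the double mutant. The legend will say that negative values mean more than additive weakening.

4. For each residue and peptide, I'll subtract the single-domain value from the three-domain value, propagate errors and repeat several whole cycles. Even at 0.1 kcal/mol per coupling, I shouldn't trust gaps below about 0.2–0.3.

5. I'll plot the differences for both lengths side by side. Those that persist support an effect of the neighbors across these ligands. Those that vanish get reported as specific to one complex.

Extension also moves the dye, so separating the causes would take a relocated label or competition with unlabeled peptides of both lengths. The evidence for length effects is narrow, and I can't predict their size or direction in ZO-1. I won't assume either map is the true one.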